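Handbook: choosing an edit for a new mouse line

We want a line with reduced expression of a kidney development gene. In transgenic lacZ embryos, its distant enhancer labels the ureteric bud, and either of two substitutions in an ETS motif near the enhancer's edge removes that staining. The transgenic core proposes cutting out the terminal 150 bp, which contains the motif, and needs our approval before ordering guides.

The usual course is to call the motif essential and cut it out. However, substitutions may silence an enhancer through local damage that disappears when the region is removed, so the proposed mouse could retain expression.

1. Test the planned deletion and a second nested endpoint as reporters beside the intact enhancer. Record positives among all transgenics, location and intensity. Reduced staining supports the design, though neighboring sites may contribute.
2. If staining remains, hold the order and reverse 50–80 bp around the motif in substituted and normal versions, using two sets of breakpoints to control for junctions. If both versions work, the silencing probably depended on context. How often this happens is unknown.
3. Before rejecting the activator, especially without rescue, mutate flanking sites by themselves and alongside the ETS substitution. A rise or recovery suggests that the cut also removes a repressor, making a substitution the better candidate allele.
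4. Measure target RNA after making the chosen endogenous edit. Sequence that is dispensable beside a reporter promoter can still be crucial at long range.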